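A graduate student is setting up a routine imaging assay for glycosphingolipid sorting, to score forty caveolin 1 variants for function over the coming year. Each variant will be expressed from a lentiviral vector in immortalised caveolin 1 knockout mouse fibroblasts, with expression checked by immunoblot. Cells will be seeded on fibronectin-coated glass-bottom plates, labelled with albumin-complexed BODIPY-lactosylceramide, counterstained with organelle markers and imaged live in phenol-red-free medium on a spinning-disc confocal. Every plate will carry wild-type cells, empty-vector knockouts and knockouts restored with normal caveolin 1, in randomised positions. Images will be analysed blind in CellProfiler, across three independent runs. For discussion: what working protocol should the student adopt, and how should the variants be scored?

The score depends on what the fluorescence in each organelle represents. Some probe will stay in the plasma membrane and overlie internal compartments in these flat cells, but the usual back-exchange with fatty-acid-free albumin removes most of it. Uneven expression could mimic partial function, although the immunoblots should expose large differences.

The larger question is whether a cell without caveolin will handle the probe any differently under the labelling conditions chosen. Membrane lipid enters by several routes, and caveolae bud slowly, so the others probably dominate the first minutes. Binding probe in the cold and warming briefly could then give matching images for all forty variants. A slow pathway is more likely to matter when lipid keeps arriving for hours and the surplus has to go somewhere. Extending the chase after a single pulse would not create that load.

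Adopt continuous loading, with roughly 5 µM probe for three hours at 37 °C, followed by a one-hour chase and live imaging with LysoTracker Deep Red. Divide lysosomal by whole-cell signal, and scale it between empty-vector and restored knockouts on each plate, reading it alongside expression. Functional variants should favour a perinuclear pool, and defective ones should favour lysosomes. This difference is not seen consistently across laboratories, so first check that your knockouts separate from wild type and that normal caveolin 1 reverses it.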